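Can a process start properly and still deliver nothing?

B cells exposed to the immune messenger IL-13 promptly tag a signalling protein with phosphate. Cells rich in a truncated receptor do this too, yet their later responses are weak, so the tag overrates them.

In nerve endings, two proteins needed for transmitter release still give an association signal after their third partner is cut, probably by pairing without it. Release has nevertheless stopped. Both markers outlast the function they supposedly report.

**Exercise**

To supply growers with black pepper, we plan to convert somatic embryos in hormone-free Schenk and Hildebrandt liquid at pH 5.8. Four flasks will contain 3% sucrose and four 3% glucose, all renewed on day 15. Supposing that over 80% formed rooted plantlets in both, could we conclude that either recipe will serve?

**Solution**

The score is taken partway to the goal, where eventual successes and failures can look alike. Root emergence, like the phosphate tag or protein pairing, shows that something has begun. Sustaining a potted plant is the full response. Calling the recipes interchangeable would overrate any that makes poor roots.

In pepper, that recipe is sucrose, for reasons that remain uncertain. Its taproots are weak, and about half the plantlets are lost even with a charcoal rooting passage. Glucose builds thick, branched taproots, and losses after direct potting are slight under controlled conditions. Plan on 30 g/L glucose for conversion, keeping 10 g/L sucrose for multiplication. To confirm locally, pot both sets at day 30, cover for 15 days, and compare survivors per starting embryo.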